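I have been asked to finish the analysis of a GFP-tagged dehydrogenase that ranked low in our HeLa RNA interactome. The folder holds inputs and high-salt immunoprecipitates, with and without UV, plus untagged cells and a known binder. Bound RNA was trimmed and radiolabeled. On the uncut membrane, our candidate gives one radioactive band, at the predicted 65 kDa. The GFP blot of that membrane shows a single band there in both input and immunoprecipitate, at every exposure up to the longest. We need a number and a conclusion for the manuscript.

I should quantify the 65 kDa band in the standard way and normalize it to the recovered protein.

That would mislead me if a rare form of the dehydrogenase ran elsewhere and carried much of the RNA, which can happen with poorly captured proteins. I would then have to score the forms individually and rule out breakdown in the lysate. But even the longest exposure of the immunoprecipitate shows one species, and all the label sits on it. I have nothing to separate, so these are my steps.

1. I will check that the known binder gives UV-dependent label, which tells me that irradiation and the kinase reaction worked.

2. I will confirm that the untagged lane lacks both signals at 65 kDa, and that the tagged sample without UV contains the protein but no appreciable radioactivity.

3. I will draw the same box around that position in each lane of the phosphorimage and subtract local background.

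4. I will measure the GFP band on an unsaturated exposure. The longest one was useful for finding faint species, but saturation would make my denominator too small.

5. I will divide the corrected radioactivity by the GFP signal for each tagged immunoprecipitate, and present the values with and without UV beside the full membrane images.

If the controls hold, I will write that the dehydrogenase crosslinks to RNA in cells and that the labeled protein migrates at its expected mass. If the label turns out not to depend on UV, I will leave binding unconfirmed.

I will not convert the ratio into a percentage of protein bound, because it also depends on how well the RNA crosslinks and accepts the label. The low interactome rank could reflect weak affinity, poor crosslinking or a preference for RNA without a poly(A) tail. This experiment does not choose among those explanations, and the conclusion does not require it to.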